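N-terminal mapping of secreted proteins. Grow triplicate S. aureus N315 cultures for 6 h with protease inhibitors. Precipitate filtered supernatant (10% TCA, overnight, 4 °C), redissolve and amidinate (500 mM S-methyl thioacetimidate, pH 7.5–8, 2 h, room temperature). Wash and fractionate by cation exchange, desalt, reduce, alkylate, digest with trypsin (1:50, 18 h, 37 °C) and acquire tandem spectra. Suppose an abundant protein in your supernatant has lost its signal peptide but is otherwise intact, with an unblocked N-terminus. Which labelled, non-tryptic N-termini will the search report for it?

Amidination adds 41.03 Da to free amines, so it marks lysine side chains and any protein N-terminus exposed during labelling. The approach was established on soluble, purified proteins and peptides. It relies on accessible amines, chains that stay intact until labelled, removal of reagent before digestion, and conveniently spaced cleavage sites. A redissolved protein with an unblocked terminus should meet the first requirement.

Could the preparation create additional labelled ends? That requires backbone cleavage before or during labelling. S. aureus secretes proteases, but inhibitors and TCA denaturation should leave little activity. Cold TCA causes very little hydrolysis, even at Asp-Pro bonds, and two hours of amidination near pH 8 is mild. The 18 h digestion may well produce some non-tryptic ends, but these appear after washing, cation exchange and desalting have removed the reagent. Enough would have to survive all three steps, and hydrolysis, to label them detectably, which is implausible. Such ends will be unlabelled.

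Cleavage-site spacing is less assured. Trypsin does not cut at amidinated lysine, and staphylococcal secreted proteins are often rich in lysine and poor in arginine. A first arginine within roughly five residues, or beyond roughly 35 to 40, could make the terminal peptide hard to identify. This depends on the individual sequence, and would cause a missed terminus without creating a false one.

The search should therefore report one labelled, non-tryptic N-terminus, at the first residue of the mature protein, immediately after the signal peptidase site (typically Ala-X-Ala). Provided its length is suitable, the peptide will run to the first arginine, carrying 41.03 Da on its N-terminus and on each lysine. Internal peptides may carry labelled lysines, but their N-termini will be free.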